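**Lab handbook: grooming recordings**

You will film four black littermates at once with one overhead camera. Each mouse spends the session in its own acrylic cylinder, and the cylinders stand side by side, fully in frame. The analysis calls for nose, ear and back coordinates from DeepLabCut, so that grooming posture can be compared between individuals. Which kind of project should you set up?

1. Consider whether bodies can overlap. Multi-animal DeepLabCut drops keypoints when look-alike mice crowd, which is when drawing corrected identity markers and retraining in single-animal mode helps. Here the cylinders prevent contact.
2. Crop one video per cylinder, because position already gives identity.
3. Train an ordinary single-animal project on the crops, since each contains one mouse.
4. Check hand-labeled, held-out frames, dividing correct points by all true points so that any omissions count.
5. Proceed with this ordinary tracking. Drawn markers would only repeat what the cylinders tell you.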